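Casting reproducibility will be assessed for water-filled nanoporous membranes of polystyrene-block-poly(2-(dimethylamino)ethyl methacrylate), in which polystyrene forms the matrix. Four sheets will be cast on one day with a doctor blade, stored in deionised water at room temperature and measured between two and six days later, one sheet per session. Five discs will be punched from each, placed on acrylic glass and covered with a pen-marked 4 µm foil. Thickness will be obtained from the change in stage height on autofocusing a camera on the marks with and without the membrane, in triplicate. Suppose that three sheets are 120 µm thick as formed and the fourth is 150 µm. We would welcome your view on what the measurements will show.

Let's follow a membrane from bath to stage. It sits in water for two to six days, and since each sheet has its own session, any ageing could masquerade as a casting difference. The PDMAEMA chains hydrate and respond to pH, including acidification by dissolved CO₂. But they line pores in a glassy polystyrene matrix, about 75 °C below its glass transition, so swelling mostly narrows the pores. Solvent exchange should be essentially finished by day two. We would need a 25% change to create or erase this gap, and further drift of more than a few percent is unlikely.

Next, the disc is punched, transferred wet and covered. Punching damages the rim, so we measure inside it. The foil slows evaporation and presses too lightly to crush the matrix, while a brief transfer leaves the pores full. Its thickness cancels in the subtraction, and residual water films and focusing should contribute roughly a few micrometres.

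We should therefore see three sheets near 120 µm and one near 150 µm, clearly separated across their five discs, whatever the measurement order. The 30 µm difference will correctly show that one sheet was formed about 25% thicker.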